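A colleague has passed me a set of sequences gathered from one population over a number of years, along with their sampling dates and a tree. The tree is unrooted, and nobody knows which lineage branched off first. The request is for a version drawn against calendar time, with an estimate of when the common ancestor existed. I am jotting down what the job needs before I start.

Tips on a phylogeny share history. One chance excess of substitutions on a deep branch raises the root-to-tip distance of every descendant, and a regression counts that single event many times. So I shouldn't let regression choose my root, which is what TreeTime or rtt followed by node.dating would do. A bad choice leaves durations at odds with substitution counts, and I should expect diagnostics to reject roughly three such fits in ten, even if the clock is strict. With the root fitted alongside the dates, rejection is uncommon. Those odds have only limited simulation support and say nothing about date error, so I'll check this dataset directly.

1. I will look at the regression for temporal signal without taking R² as confirmation of anything else.
2. Above all, I will use BactDating, treedater or LSD with the root free to move. In BactDating, that means branch lengths in substitutions and `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.
3. I will ask whether substitutions simulated on the result reproduce the observed mean, variance, longest branch and internal share of tree length. DiagnoDating provides this predictive check, and its p-values need false discovery rate adjustment.
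4. I will obtain posterior trees, since residuals from one optimised tree vary too little. If I only have a point estimate, I can multiply its durations by the rate and run BactDating briefly under a continuous strict clock, holding the clock and coalescent rates fixed.
5. For every branch, I will pick u uniformly between F(l−1) and F(l), where l is its count and F is the Poisson distribution function with mean rate × duration. My summary will be the median, over trees, of Anderson-Darling p-values for qnorm(u) against N(0,1).

If the joint fit is rejected, I'll study its most extreme branches and think about recombination, changing rates, population structure and poor temporal signal. Otherwise I'll tell my colleague that I detected no misfit, which falls short of proof.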